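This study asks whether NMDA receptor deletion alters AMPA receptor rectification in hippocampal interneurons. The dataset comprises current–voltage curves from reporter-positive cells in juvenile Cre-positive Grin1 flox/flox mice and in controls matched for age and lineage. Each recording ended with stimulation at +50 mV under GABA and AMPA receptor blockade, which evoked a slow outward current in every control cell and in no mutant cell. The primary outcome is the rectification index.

The conventional analysis pools labeled cells by genotype, which understates an effect when some mutant cells retain receptor function. With Htr3A-Cre, for example, about half of labeled neurogliaform cells keep NMDA/AMPA ratios in the control range and must be analyzed separately. Here, the closing step of each recording shows that all sampled mutant cells lack synaptic NMDA current. We will therefore pool by genotype.

An analyst blind to group will apply the same limits on series resistance and leak to all recordings. For each accepted cell, the rectification index will be the AMPA current amplitude at +40 mV divided by its absolute amplitude at −60 mV.

We will fit a mixed model with genotype as a fixed effect and animal as a random intercept. The report will give the estimated difference, its 95% confidence interval, and the numbers of cells and mice, with individual values plotted. The traces at +50 mV will be shown as validation of functional loss. No subdivision of the mutant group or enlargement of the sample is required.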